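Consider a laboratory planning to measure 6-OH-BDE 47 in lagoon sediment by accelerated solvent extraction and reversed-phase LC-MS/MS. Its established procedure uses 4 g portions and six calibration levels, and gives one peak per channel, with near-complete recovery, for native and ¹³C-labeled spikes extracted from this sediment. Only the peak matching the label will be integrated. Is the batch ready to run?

A forceful treatment precedes identification, so side reactions could move analyte into an uncounted form. In synthesis, acid intended to remove a protecting group can likewise strip bromine from an electron-rich ring. Closer to hand, extraction promotes conversion of 6'-OH-BDE 100 and its label to an earlier-eluting product, whose area must be combined with the parent's.

Such an error requires appreciable conversion of the actual analyte under the actual conditions. That would show in spikes carried through the procedure, as an extra peak or missing material. With this congener, sediment and method, the spikes come back essentially whole, each as one peak.

The batch can therefore proceed. Add the label before extraction, integrate it and the coeluting native peak, and read their ratio against the usual calibration line.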